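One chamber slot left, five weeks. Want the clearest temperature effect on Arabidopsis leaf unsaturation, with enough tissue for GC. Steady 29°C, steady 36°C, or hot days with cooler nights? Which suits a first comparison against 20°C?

Use steady 29°C. It should give a clear fall in 16:3 and 18:3, with a rise in 18:2, while still producing plenty of leaf. Steady 36°C gives a much larger shift, but needs about 80% humidity or more throughout. Drier air is likely to stunt or kill the plants, confounding temperature with injury. With one slot, I'd choose it only if you already know your chamber holds that humidity and grows healthy plants that hot. Hot days with cooler nights are better for mimicking field conditions or testing higher peaks, but are harder to interpret as a first comparison.

1. Stratify for three days, then grow everything at 20°C for two weeks.
2. Move half to 29°C for two weeks, leaving a few days spare. Allow about 18 plants per temperature.
3. Match the light at 100 to 150 µmol/m²/s, with 12-hour days or shorter to delay bolting. Keep the 29°C chamber near 70% humidity and check watering daily.
4. Mark the youngest leaves at transfer and harvest green leaves that expanded afterwards, at the same time of day. Warm plants develop faster, so match leaf stage and record leaf number.
5. Collect five or six replicates of 30 to 50 mg fresh weight, pooling plants if needed. That is ample for direct methylation and GC. Freeze immediately, and add a 17:0 standard if you want absolute amounts.

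Run a spare plant through the GC in week three to check the method. If the warm plants start bolting, harvest both groups early.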